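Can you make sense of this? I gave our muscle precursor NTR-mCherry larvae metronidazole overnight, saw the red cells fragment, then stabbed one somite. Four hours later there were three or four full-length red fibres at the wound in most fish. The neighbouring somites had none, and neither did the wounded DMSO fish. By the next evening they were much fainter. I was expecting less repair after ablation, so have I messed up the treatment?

Your treatment probably worked, as fragmentation is what you should see. Four hours is too soon to build new full-length fibres, so my best bet is that existing fibres, torn by the needle, took up mCherry released by the dying precursors. That would explain why you need both ablation and a wound, and why the signal fades as the protein or damaged fibres are cleared.

Surviving precursors could also have fused with existing fibres and passed on their mCherry, though I'd expect that to give lasting label from about one to two days, and in the DMSO fish too. Autofluorescence from dying fibres is the other candidate.

Uptake is an inference from the pattern, so to check, repeat with about ten larvae per group, adding metronidazole-treated, wounded non-transgenic siblings. Introduce a 10 kDa fluorescein dextran at wounding, and image just before injury and at 1, 4 and 24 hours. Newly red fibres that also fill with dextran support uptake through torn membranes, while those that exclude it favour fusion. If the non-transgenic fish show them too, it's autofluorescence.

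For the real experiment, wash out the drug and allow about 24 hours for debris to clear before wounding, checking that precursors haven't returned. Score repair at two to four days using birefringence or phalloidin, with EdU if you need evidence of new nuclei. Don't count these early red fibres as regeneration or precursor survival. Follow the same somites daily and count only fibres that gain lasting label later. You may well still see the deficit you expected in that count, even if a small wound heals normally.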